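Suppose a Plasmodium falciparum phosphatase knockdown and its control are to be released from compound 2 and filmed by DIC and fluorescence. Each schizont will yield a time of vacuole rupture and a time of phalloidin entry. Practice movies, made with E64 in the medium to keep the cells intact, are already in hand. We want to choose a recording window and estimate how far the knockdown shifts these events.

Let T be the control's mean time from washout to poration, and let d be the knockdown's shift. Without E64, the lines give T and T + d.

E64 prevents host rupture, but can also slow the vacuole rupture and poration that it permits. Call these delays a for the control and b for the knockdown. The observed times become T + a and T + d + b.

Since a can be about as large as T, the practice movies suggest a window that is too late. Their difference between lines is d + (b − a), which equals d only if the delays match. They need not match if the gene acts through E64's target, so neither subtraction nor halving reliably recovers d.

We therefore remove both delays. Match the compound 2 holds, wash into 37°C phalloidin medium without E64, film rapidly from 4 to 30 minutes, and choose the window from that distribution. Retain first-frame ruptures as upper bounds and report unruptured cells.

Findings differ among labs, and masking is weakly established, so estimate a and b − a using a separate E64 arm across independent experiments.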